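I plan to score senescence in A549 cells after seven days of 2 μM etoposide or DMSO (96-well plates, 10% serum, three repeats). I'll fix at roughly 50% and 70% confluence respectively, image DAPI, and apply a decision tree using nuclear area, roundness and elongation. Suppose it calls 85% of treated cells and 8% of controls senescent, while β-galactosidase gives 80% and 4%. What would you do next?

Let's put the two contrasts on the board: the tree separates treated cells from controls by 77 points, and β-galactosidase separates them by 76. Now we ask what else our handling could have done to these cells.

We start with the plastic and the medium. Crowding limits spreading and can shrink or deform nuclei, while spent serum can slow growth and raise β-galactosidase. Could 50% versus 70% confluence create our gap? It would have to push most cells across the tree's boundary, yet both cultures are subconfluent, and controls with only 4% staining show little sign of overgrowth. Local crowding might move a few calls, but hardly 77 points.

Next come the liquids. DMSO at the usual matched level of 0.1% or less should do little. Fixative can shrink nuclei and DAPI brightness can shift their outlines slightly, but both groups get the same treatment. Washing removes rounded mitotic and dying cells, so our percentages describe the attached population. None of these steps should produce the same large difference in both nuclear shape and a lysosomal enzyme.

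That leaves etoposide itself, which can enlarge nuclei through G2 arrest before that arrest becomes permanent. This would matter greatly after one day. After seven days, with 80% of cells β-galactosidase-positive, senescence is much the likelier explanation.

So we accept that the tree is detecting strong senescence induction, and report 85% versus 8% alongside 80% versus 4%, with the spread across repeats. The four- to five-point excess is ordinary disagreement between imperfect markers, and we needn't redo the experiment to match confluence. Next we freeze the tree and test it on mixtures of treated and control cells, to see whether it tracks intermediate fractions. Adding EdU after several days of drug washout would let us link individual calls to lasting arrest.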